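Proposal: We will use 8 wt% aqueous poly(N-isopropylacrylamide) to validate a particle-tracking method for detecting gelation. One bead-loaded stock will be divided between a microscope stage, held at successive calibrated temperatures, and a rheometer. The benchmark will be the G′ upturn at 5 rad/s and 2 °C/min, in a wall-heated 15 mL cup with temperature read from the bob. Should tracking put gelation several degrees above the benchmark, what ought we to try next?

Review: Most readers will wonder whether the beads alter the polymer, but both instruments receive the same beads in the same stock. More consequential is that a stationary measurement is being judged against one made on the move. A scanning instrument labels each event with its sensor's current temperature, and if the sensor is slower than the specimen, that label is out of date.

The bob is warmed by way of the solution, so the benchmark could be too cold. Half a minute of extra delay would cost a degree. That mechanism is conjectural, and low readings on fast ramps are not found by all groups, but they can occur. The choice of landmark errs in the same direction, because G′ can turn upward in a pre-gel state 1–3 °C below gelation, before any clouding. Together these could lead you to abandon a sound tracking method.

The contingency should therefore be to test the benchmark first. Repeat the ramp on fresh portions at 1, 0.5 and 0.2 °C/min to learn which way the onset travels, and measure any offset with a thermocouple in the sample. Retain only the plateau value at slow rates, and label it the pre-gel onset. Then run frequency sweeps at fixed temperatures above it, and compare particle tracking with the temperature at which tan δ ceases to depend on frequency.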